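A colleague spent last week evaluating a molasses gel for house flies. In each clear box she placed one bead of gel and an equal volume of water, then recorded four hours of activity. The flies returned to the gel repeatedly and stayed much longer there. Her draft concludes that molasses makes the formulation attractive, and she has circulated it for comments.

The conclusion needs a stronger control. Even a gel without nutrients can draw and hold flies far better than water, so the bead alone might explain her result. She should rerun the boxes with molasses gel directly opposite an equal bead of plain agar that lasts all four hours. Other boxes should offer agar opposite water, to establish whether house flies respond to the blank. She can then report bait-to-agar ratios for visits and contact time, with confidence intervals across boxes. Only an advantage over agar would support crediting the ingredients.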